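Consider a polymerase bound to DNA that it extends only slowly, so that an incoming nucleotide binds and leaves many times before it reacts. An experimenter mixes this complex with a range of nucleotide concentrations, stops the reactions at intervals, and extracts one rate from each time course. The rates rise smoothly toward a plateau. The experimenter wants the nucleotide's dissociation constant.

Conventionally, one writes rate = kθ, with occupancy θ = [N]/(Kd + [N]), and calls the midpoint Kd. This assumes, untested, that k is independent of nucleotide concentration, [N]. Suppose a second nucleotide binds weakly, with dissociation constant K2, raising k from k0 to k1. Then

rate ≈ θ(k0 + k1[N]/K2)/(1 + [N]/K2).

Rates now climb after θ saturates, and can look hyperbolic with a midpoint severalfold too high. This mechanism remains an inference, so determine θ directly. Titrate a conformational reporter with chemistry blocked by a dideoxy primer, check binding kinetics with an extendable primer, and fit binding and product formation jointly.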